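Injecting the signal LIF is meant to restore embryo implantation in mice whose uterine glands cannot supply it. In mutants that also respond weakly to progesterone, however, the uterus becomes ready about a day late. An injection on the standard day fails, although the animals can be rescued.

Morpholinos are meant to make cells skip a segment of RNA. They peak within days in flat cultures, but in mature lab-grown retina their effect can build for weeks, possibly because entry is slow. Measured early, a useful one looks inert.

In both cases, a timetable taken from a quicker system makes lateness look like inability.

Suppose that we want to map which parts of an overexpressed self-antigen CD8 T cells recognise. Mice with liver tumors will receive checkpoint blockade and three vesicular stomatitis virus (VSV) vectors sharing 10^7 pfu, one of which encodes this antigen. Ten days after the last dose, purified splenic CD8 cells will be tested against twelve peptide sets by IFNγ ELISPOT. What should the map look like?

The harvest date suits the response to the virus, yet it is being used to judge a different response. Anything that develops more slowly will be recorded as absent. Antiviral T cells correspond to the normal uterus or the flat culture, and self-reactive cells to their slower counterparts. The map may therefore be blank even where real epitopes exist. Unlike the LIF case, it is the measurement that needs moving, while treatment can stay put.

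CD8 responses to a VSV-encoded tumor self-antigen can grow between days 10 and 30, when antiviral responses contract. At a third of the full dose, they may be detectable only on the later date. The reason is unproven and the evidence narrow, so take day 30 as a starting point. Build the map then, against irrelevant-antigen vector controls harvested alongside. If it is still blank, repeat with that vector alone at 10^7 pfu before abandoning the antigen.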